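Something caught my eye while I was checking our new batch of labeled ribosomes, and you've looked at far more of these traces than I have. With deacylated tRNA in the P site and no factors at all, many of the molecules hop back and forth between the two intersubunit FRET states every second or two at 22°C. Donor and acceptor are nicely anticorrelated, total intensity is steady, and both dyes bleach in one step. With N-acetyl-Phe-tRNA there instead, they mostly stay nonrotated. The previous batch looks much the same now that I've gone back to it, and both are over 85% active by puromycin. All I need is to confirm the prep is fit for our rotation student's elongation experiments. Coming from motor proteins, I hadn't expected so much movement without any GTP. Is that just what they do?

Yes, that's just what they do, and your prep sounds fit for the student's experiments. Ribosomes with deacylated P-site tRNA rotate back and forth spontaneously, as Cornish, Ermolenko, Noller and Ha showed by single-molecule FRET in 2008, and a second or two per state is reasonable at 22°C.

Once deacylated, the tRNA's acceptor end can enter the 50S E site, forming the P/E hybrid state that stabilizes rotation. The two conformations are then close enough in free energy, with a low enough barrier, for thermal motion to carry the ribosome between them. N-acetyl-Phe-tRNA mimics peptidyl-tRNA and stays in the classical position, so those ribosomes remain mostly nonrotated. In motor terms, you're watching the fluctuations of a Brownian ratchet without net stepping. Peptide bond formation and EF-G with GTP supply the direction during elongation.

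Anticorrelation with steady total intensity and single-step bleaching shows real FRET changes in single molecules, and the tRNA dependence shows that the labeled ribosomes respond properly. With matching batches and over 85% puromycin activity, you have no need for further checks. Hand them over, along with both sets of traces as a reference for the student's rotated and nonrotated FRET values.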